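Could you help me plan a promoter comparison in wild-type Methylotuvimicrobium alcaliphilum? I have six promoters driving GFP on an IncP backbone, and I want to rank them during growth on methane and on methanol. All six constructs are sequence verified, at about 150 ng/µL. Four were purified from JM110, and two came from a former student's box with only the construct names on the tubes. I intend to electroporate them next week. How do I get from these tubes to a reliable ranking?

Begin by remaking all six preparations, or you may have no strains to rank. JM110 lacks the Dam and Dcm methylases. Unmethylated DNA helps in many bacteria, but in M. alcaliphilum, plasmid from a host without Dcm can yield no colonies. Your sequence check does not reveal this.

1. Transform every construct, including the two of unknown origin, into a Dam⁺ Dcm⁺ host such as TOP10 or DH10B, and purify fresh DNA. Avoid INV110, and also BL21, which naturally lacks Dcm.
2. Prepare a known replicating vector and a promoterless GFP vector in that same host.
3. Pulse these alongside your constructs and a no-DNA control. If only the known vector works, examine the constructs and their preparation.
4. If yields need improving, hold the DNA source constant while comparing wash buffers, voltages and recovery times. Start with overnight recovery without antibiotic, and try shorter and longer periods.
5. Judge conditions over about three trials, using efficiency = colonies / (micrograms of DNA × fraction plated).
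6. If the IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which may compete with them. Conjugation can meet the same obstacle. The benefit of curing is inferred from conjugation, so check it for electroporation.
7. Confirm several independent transformants per construct by PCR, all in one recipient background.
8. Grow them on each substrate and read fluorescence at a matched growth phase. Divide by optical density, subtract the promoterless value, and rank the means, reporting the spread between clones.

The evidence for the host effect is narrow, and the idea that methylation protects the DNA from cutting is unproven. You can check the effect in your strain by pulsing equal amounts of one old JM110 preparation and its replacement.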